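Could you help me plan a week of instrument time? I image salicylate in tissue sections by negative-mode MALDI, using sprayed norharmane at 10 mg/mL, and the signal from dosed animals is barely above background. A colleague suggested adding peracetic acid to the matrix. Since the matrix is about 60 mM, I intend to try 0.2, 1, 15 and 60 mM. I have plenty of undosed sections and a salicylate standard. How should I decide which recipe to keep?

Change the series to 0, 2, 3.5, 5 and 7 mM. The benefit occupies a narrow window near 5 mM, where signal may roughly double. Expect little at 1 mM and a loss by 10 mM, so your series would probably make the additive look useless. Crystallization is a likely reason: the coating is finest near the optimum and turns coarse and uneven with excess additive.

Dry equal droplets of 1 mM salicylate onto undosed sections, in triplicate for each tissue and recipe, then spray with identical settings. Divide each mean droplet intensity at m/z 137.02 by the plain-matrix mean. Examine the crystals on the tissue under polarized light, since they form differently on glass.

Keep a concentration that gives a fine, even coating and a gain larger than the replicate scatter. If two tie, take the lower. Evidence for the exact peak is thin, so let your own sections decide.

Finally, check dosed tissue for spreading, confirm fragmentation to m/z 93.03, and make sure unspotted, undosed tissue is blank.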